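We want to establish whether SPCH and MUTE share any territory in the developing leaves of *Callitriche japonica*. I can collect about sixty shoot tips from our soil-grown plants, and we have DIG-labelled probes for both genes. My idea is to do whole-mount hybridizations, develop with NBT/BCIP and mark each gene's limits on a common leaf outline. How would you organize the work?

Test the SPCH boundary before drawing it. In these primordia, colour staining puts SPCH at the very base, yet tyramide fluorescence with clearing and confocal imaging also shows it apically, overlapping MUTE. Your outline could therefore miss the shared territory. Sensitivity, stage or other protocol differences might be responsible, so compare matched material.

1. Select primordia of similar size. For each probe, prepare and hybridize them as one batch, following the fluorescence protocol.
2. At detection, make three groups: your usual NBT/BCIP time, a longer time and fluorescence. Include a sense control for each.
3. Give the fluorescence group mouse anti-DIG, goat anti-mouse and Alexa Fluor 488 tyramide. Clear for two days in ClearSee with 1% Calcofluor White, then image by confocal.
4. Compare limits, counting only fluorescent dots that are granular, clustered and missing from the sense control.

Keep your usual stain if all three agree. Consider longer development if it recovers the same extra cells with a clean control. If those cells appear only by fluorescence, use fluorescence to map the overlap.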